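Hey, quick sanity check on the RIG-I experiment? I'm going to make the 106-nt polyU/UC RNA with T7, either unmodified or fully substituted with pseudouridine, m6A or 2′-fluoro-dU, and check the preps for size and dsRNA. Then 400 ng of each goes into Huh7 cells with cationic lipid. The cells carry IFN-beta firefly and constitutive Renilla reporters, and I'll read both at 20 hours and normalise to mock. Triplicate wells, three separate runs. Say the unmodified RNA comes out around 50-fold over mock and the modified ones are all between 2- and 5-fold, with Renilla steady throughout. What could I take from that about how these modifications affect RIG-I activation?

You could take it that all three modifications strongly reduce this RNA's ability to trigger RIG-I signalling. Going from 50-fold to between 2- and 5-fold is a loss of roughly 90% or more of the induction, with perhaps a little activity left.

PolyU/UC RNA with a 5′ triphosphate is a standard RIG-I ligand, and Huh7 cells have little TLR signalling, so the reporter is a reasonable readout of that pathway. My main question would be whether the unmodified prep just contains more dsRNA by-product from T7, but you're checking that and the size, so comparable preps settle it. Equal masses are nearly equimolar here, and cationic lipid packages RNA mainly through the backbone charge they all share, making a tenfold delivery difference unlikely. Steady Renilla argues against toxicity or translational shutdown, and three separate runs are enough for an effect this large.

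The reporter won't tell you whether RIG-I binds the modified RNAs poorly or binds them and fails to signal, so describe the result as reduced RIG-I-mediated IFN-beta promoter activation.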